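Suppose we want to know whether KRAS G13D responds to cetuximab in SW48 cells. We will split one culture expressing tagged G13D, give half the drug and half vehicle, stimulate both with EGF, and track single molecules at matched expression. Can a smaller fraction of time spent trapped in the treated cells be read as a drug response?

Measured trapping reflects both a variant's identity and its activation. Comparing different variants changes both, which can mislead: inactive, dominant-negative S17N is trapped more than active KRAS in EGF-stimulated SW48 cells, although labs disagree on this and anyone using that control should test it.

Here both arms contain G13D, so identity is fixed. What remains is the drug's effect on a protein whose trapping broadly follows its activation. Calculate the vehicle fraction minus the cetuximab fraction, and read a clear positive difference as a response.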